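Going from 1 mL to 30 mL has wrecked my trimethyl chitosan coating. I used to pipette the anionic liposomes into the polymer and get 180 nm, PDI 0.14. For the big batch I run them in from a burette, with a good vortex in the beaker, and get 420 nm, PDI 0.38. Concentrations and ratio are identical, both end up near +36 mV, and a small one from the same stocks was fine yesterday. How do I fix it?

The likeliest cause is the slow addition. A pipette delivers all the liposomes into excess polymer in a second. With a burette, late arrivals meet depleted polymer and a crowd of already coated, positive liposomes, and probably stick to them. The clusters then get coated too, which is why you still read +36 mV. A beaker also mixes more slowly than a vial, and a deep vortex mostly means that the liquid is rotating.

I'd inject the liposomes from a syringe over a few seconds, with the needle below the surface and close to the stir bar. Just opening the burette further may change nothing, since all its rates may be too slow. Stir briskly without drawing in air, then gently for 30 minutes. To check the diagnosis cheaply, make two 1 mL batches, one in a single shot and one in small portions over the time the burette took. If the slow one is large, addition time is responsible. If both are fine, suspect mixing in the beaker, or detergent residue or stopcock grease from the glassware.

The more dependable fix, particularly if you'll scale further, is to feed both solutions through a narrow T-mixer, so that every liposome meets the same polymer concentration. With equal volumes and a bore of about 0.5 mm, start around 10 to 20 mL/min per side. For unequal volumes, set the flows to match your present ratio. Start the polymer first, discard the first milliliter, and size a few milliliters before committing the rest.

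If the size is still high, halve the liposome concentration while keeping the polymer the same, which reduces collisions and increases the polymer excess, though you'll have more free polymer to remove. Failing that, test both lower and higher polymer concentrations, since too little causes aggregation but more can also raise size and PDI. And if you need material this week, make the largest batch that still works, perhaps 3 to 5 mL, several times and pool them after sizing. I wouldn't try to rescue the 420 nm batch, because bridged clusters rarely separate cleanly and sonication can release the contents.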